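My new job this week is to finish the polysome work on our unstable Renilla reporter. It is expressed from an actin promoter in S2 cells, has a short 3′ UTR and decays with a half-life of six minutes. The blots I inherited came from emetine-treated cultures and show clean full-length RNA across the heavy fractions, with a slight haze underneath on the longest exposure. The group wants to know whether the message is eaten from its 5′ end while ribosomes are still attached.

My first thought was to load more RNA, but that would brighten the main band along with the haze. The promoter keeps replacing every molecule that decays, so I need to interrupt that supply to change the proportions.

I will add actinomycin D at 5 µg/mL and wait one half-life, six minutes. Then emetine goes into the same medium at 100 µg/mL for ten minutes to hold the ribosomes in place. Intact RNA falls roughly as 2^(−t/half-life), so I should have half left when the emetine goes in. Waiting twenty-four minutes would leave only about 6%.

After running 15–40% gradients, I will probe each end of the coding region separately. I am looking for shorter polysomal species that have kept the 3′ part and lost the 5′ part.

The evidence for this enrichment is qualitative and narrow, so I will include a three-minute interval and emetine alone, then keep whichever gives the best fragment ratio with a readable signal. I must also check that actinomycin D leaves the absorbance trace unchanged. Since I am enriching fragments deliberately, I cannot report their abundance as a steady-state level.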